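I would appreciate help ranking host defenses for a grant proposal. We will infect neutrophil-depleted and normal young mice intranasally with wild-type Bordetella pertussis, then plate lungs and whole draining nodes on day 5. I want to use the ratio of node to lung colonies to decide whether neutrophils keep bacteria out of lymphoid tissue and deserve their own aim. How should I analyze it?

Your numerator comes from whole nodes, capsule included. At day 5, some strains with active pertussis toxin yield substantial node counts despite being visible only there or in surrounding tissue. A higher ratio therefore need not mean entry.

Image matched, same-day nodes from both groups. Count stained bacteria across entire sections at several depths, separating B-cell and T-cell zones from capsule and exterior. Cut more whenever colonies per node times the fraction imaged predicts just a sighting or two.

Build the aim around exclusion from lymphoid tissue only if depletion increases intact bacteria within those zones.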